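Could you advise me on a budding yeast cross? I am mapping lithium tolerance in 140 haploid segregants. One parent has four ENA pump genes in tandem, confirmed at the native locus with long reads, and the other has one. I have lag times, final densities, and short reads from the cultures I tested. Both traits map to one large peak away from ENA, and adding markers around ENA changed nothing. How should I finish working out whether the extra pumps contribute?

Measure ENA copy number in all 140 segregants and test it directly within each genotype at your large peak. Repeats can be lost or gained without altering the flanks, so extra markers only sharpen your picture of ancestry.

For each culture, divide mean deduplicated depth over one repeat unit by single-copy flanking depth, mapping to a reference with just one unit. Plot the counts by ENA haplotype, since I cannot predict your array's stability. If the classes differ by only one copy instead of three, a scan needs roughly nine times as many segregants, assuming a linear effect.

Check that both peak genotypes include low and high counts. Then fit trait = a + b × copies + c × genotype + d × copies × genotype, separately for lag and density, and report each background's slope and confidence interval. Try categorical counts to detect saturation, and repeat among carriers of the four-copy parent's haplotype to separate dosage from linked variants.

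Finally, compare otherwise identical clones in the responsive background, including a single-copy clone, and recount them during the assay.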